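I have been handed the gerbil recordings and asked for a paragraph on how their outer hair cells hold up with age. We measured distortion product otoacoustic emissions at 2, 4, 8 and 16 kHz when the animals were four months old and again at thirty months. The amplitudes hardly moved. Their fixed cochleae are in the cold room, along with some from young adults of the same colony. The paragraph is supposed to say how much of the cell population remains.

I need to count the cells before writing anything about survival. Old, well-hearing mice can keep nearly youthful emissions with about half to three quarters of their outer hair cells missing at the nominally matching place. That evidence comes from males of one strain, so only our tissue can tell me whether gerbils behave similarly.

I will label whole mounts from both ages with phalloidin and myosin VI. Using a gerbil frequency map, I will sample from apex to base, include all four test places, and record distances from the apex. Loss can begin apically, so an intact base would settle nothing about the lower frequencies.

At each place I will count inner and outer hair cells separately over 100 micrometers, adding fields wherever loss is patchy. Percent survival is 100 × old density / mean young density at that place. If survival and amplitude change disagree, I will recheck the map and adjacent fields, but good emissions will not overrule a low count.

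For now, my paragraph says that amplitudes were maintained at the levels tested and that substantial cell loss remains possible.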